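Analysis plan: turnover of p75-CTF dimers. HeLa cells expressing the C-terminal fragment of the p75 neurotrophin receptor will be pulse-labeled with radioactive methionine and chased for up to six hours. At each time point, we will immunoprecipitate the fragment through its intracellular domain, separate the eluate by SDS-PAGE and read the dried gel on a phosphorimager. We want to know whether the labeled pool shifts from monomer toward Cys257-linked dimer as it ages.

All beads will be eluted in SDS sample buffer containing 1% β-mercaptoethanol, about 140 mM. Eluting without reductant would protect the disulfide, but p75-CTF can then smear and lose monomer signal, probably through aggregation. Counts missing from the monomer band would be misread as enrichment of dimer. The transmembrane linkage tolerates 1%, which clears the smear, whereas the customary 5% risks breaking it.

Cells will be lysed cold with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides but cannot be relied on to prevent smearing. Heating and time in sample buffer will be identical across the chase, so early eluates will not wait longer than late ones.

Because the concentration rests on one laboratory's experience, we will first divide one immunoprecipitate among 0%, 1% and 5%, with empty lanes between them. We will lower the working concentration if dimer disappears and raise it slightly if smear remains. The dimer must collapse on full reduction and be absent from a C257A mutant.

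The endpoint will be background-subtracted counts near 50 kDa divided by those at 25–30 kDa, interpreted only relative to other time points and reported with the reductant concentration.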